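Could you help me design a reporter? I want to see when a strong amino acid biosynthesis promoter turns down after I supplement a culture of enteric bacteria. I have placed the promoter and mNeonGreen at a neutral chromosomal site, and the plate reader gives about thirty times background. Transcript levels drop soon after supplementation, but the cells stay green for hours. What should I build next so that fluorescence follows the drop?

Most people would add the ssrA degradation tag AAV, because its published half-life lies between those of fast LVA and slow ASV. Those half-lives mostly describe GFP on plasmids. At single copy, AAV can erase even a strong promoter's signal, probably because the smaller protein supply is destroyed before it matures.

Build the ASV version first, in a host with working ClpXP protease. mNeonGreen is unusually sensitive to tagging, so expect a half-life near an hour with a little over half your brightness retained.

Keep your present strain as the untagged control, and include nonfluorescent cells. If the strains are sensitive, stop translation with chloramphenicol and spectinomycin, then read every ten minutes for three hours. Subtract background, divide by optical density, and find when the tagged-to-untagged ratio halves. Experience differs between labs, so do this in each growth phase you need, then check that fluorescence follows your known transcript drop. If only the tagged strain is dark, suspect excessive degradation and raise expression.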